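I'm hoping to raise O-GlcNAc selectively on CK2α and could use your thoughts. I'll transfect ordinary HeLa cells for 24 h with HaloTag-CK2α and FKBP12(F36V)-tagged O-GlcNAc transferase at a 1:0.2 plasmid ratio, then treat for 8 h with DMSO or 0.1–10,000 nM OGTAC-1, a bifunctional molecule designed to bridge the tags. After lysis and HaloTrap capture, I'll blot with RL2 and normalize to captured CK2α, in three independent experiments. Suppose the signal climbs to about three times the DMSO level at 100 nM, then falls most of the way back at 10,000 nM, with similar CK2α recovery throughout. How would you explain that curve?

A bridging compound works only when a single molecule holds both partners. One end of OGTAC-1 attaches covalently to HaloTag, while the other binds reversibly to FKBP12(F36V), bringing the transferase next to CK2α. At low doses, adding compound creates more of these three-part complexes. In large excess, each partner is occupied by its own molecule of compound. CK2α still carries the ligand, but the transferase's binding pocket is already filled by free compound, so the two no longer join.

Your curve is this hook effect. Productive bridging peaks near 100 nM among the doses tested, giving about three times the O-GlcNAc signal per captured CK2α. At 10,000 nM, most bridging is competed away, and glycosylation approaches the background set by endogenous and unrecruited transferase.

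Could the FKBP12 naturally present in ordinary HeLa cells be shaping the curve by soaking up compound? Ligands for the F36V variant carry a bump that fits the engineered pocket and binds the wild-type protein far more weakly. Any remaining sequestration would mainly shift the curve to higher doses, and would not explain a fall as more compound is added. Similar CK2α recovery, together with your normalisation, also makes protein loss or impaired capture a poor explanation for the decline.

Use about 100 nM for subsequent experiments, and try 30 and 300 nM if you want to locate the optimum more closely.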